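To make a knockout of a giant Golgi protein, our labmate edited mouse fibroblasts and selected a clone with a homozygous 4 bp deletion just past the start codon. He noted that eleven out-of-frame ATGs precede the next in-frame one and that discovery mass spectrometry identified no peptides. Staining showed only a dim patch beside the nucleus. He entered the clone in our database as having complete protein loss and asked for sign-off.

Complete loss is not yet established. Such clones can keep up to roughly 10% of the protein despite intervening ATGs and missing peptides, although that estimate comes from one protein and genes will differ.

He should delete the gene independently, verify the locus and the absence of transcript, and stain that null alongside his clone and wild type. Using mean unsaturated intensities, (clone − null)/(wild type − null) estimates what remains. The patch is background if clone and null match across replicates. Pending that, the entry should read "strongly reduced expression, possible residual protein."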